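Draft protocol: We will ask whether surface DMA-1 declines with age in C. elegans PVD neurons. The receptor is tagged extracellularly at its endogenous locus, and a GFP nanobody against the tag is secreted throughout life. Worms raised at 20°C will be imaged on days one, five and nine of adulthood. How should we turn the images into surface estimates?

Comments: Overexpression would be the usual objection, but the endogenous tag answers it. Less obviously, you infer location from a label long after it was attached, and durable labels shine wherever they end up. In plant roots, red reporter protein can slip into adjoining cells, which then seem to express a gene that may be silent there.

Here nanobody accompanies DMA-1 into endosomes, which probably supply much of the green despite acidity and degradation. If uptake slows with age, you could report a surface loss that never occurred.

This reporter records past surface exposure, and impaired endocytosis can dim it, so identify the contributing pool at each age.

1. Compare summed punctate and diffuse green.
2. Check puncta against the late endosome marker RAB-7 and the clathrin adaptor AP-2, since some may be surface clusters.
3. Follow expression with a cytoplasmic red tag on DMA-1, and confirm that old worms still secrete nanobody.
4. Report total green and puncta per micron separately. If both decline, investigate reduced uptake before claiming surface loss.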